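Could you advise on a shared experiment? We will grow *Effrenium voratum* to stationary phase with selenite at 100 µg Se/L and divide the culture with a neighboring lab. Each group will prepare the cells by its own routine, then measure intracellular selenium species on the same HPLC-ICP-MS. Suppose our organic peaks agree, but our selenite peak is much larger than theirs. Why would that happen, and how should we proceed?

Different washes produce that pattern. Plain saline leaves more extract selenite than saline with phosphate, while organic selenium changes little. The extra probably comes from trapped medium and cell surfaces, although surface displacement by phosphate is untested and it might instead pull selenite from inside.

Both labs should harvest by centrifugation, then resuspend and spin three times in ice-cold 0.6 M NaCl, 2.38 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5. Call the remainder putative, wash-resistant selenite. Since you care about the internal pool, report plain-washed portions too.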